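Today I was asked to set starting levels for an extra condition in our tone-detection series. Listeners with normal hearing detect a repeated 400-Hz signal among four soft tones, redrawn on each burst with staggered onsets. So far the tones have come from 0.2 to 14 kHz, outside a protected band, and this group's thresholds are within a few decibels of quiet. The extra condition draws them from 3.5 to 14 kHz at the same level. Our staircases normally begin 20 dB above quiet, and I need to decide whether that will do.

I will keep the usual starting level and limits, and expect thresholds close to quiet.

Narrowing a sparse random masker would worry me if it gathered the tones into about three octaves around the signal. Then the signal can stop standing out, and thresholds can climb by roughly 20 dB, well beyond the increase in nearby energy. Here, though, the lowest possible masker is 3500 Hz, and log2(3500/400) puts it more than three octaves above the signal. The change removes all the signal's neighbors. Soft tones that far above it should provide almost no energy in its auditory filter and little to confuse with it.

The ordinary energy-based forecast is therefore appropriate, and a start 20 dB above quiet should be plainly audible. I will interleave the new condition with the existing one and report each threshold relative to quiet, as usual. Direct evidence on such remote maskers is only informal, so I will glance at the first tracks to confirm that they descend normally. Only the frequency limits in the script need editing.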